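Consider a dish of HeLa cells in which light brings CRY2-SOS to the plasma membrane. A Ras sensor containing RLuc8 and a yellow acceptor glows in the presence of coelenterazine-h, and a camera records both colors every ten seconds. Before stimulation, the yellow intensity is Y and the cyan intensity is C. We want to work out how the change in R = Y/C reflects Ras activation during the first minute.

One would ordinarily excite CRY2 near 450 nm and attribute any rise in R to Ras. However, light around 440 nm also depresses the reporter's emission for up to about two minutes. With fractional losses y and c, the channels become Y(1 − y) and C(1 − c), giving

R′ = R(1 − y)/(1 − c).

Because c exceeds y, R rises without signaling. Hypothetically, losing 20% of cyan alone adds 25%. To bring both losses toward zero while still activating CRY2, deliver 100 ms of narrowband 490 nm light. Verify locally that this leaves R unchanged in cells lacking CRY2.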